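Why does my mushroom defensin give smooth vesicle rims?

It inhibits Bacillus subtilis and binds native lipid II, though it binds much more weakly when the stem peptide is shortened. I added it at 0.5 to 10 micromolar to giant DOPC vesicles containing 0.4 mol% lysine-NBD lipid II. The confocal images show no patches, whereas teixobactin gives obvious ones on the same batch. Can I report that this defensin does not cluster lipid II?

The weaker binding to a shortened stem stands out, because it suggests that your defensin engages the very region carrying your dye. That can produce a complete false negative. Teixobactin leaves the stem free, so its patches cannot validate the probe for your protein.

Repeat with the fluorophore at the tip of the undecaprenyl chain. Prepare omega-azido lipid II enzymatically, then incubate it at 0.1 mM with 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate. Use 1:1 water/methanol, overnight at room temperature, protected from light. After DEAE cellulose purification and a phosphate assay, make and image vesicles as before.

Whatever you see, look for assembly by atomic force microscopy on bilayers containing 1 mol% unlabelled lipid II, with lipid II-free controls. Compare binding to native and labelled material too, but do not stop there, since the dye might permit binding and still obstruct assembly. Support for this artefact comes from just one ligand, so these checks must settle whether it applies to yours.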